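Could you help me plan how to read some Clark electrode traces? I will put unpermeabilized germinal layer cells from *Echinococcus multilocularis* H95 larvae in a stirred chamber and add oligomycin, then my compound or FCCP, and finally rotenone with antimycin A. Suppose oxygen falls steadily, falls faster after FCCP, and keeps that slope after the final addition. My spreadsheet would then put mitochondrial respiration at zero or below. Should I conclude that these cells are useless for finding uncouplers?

No. These cells can keep consuming oxygen after rotenone and antimycin A even though their mitochondria respire and respond to FCCP. The evidence is thin and the cause unknown, but your final slope cannot be assumed to be non-mitochondrial, whichever instrument records it.

First, test the inhibitors. Give FCCP-stimulated cells vehicle, your usual dose or ten times that dose, and record for an hour, keeping enough oxygen in the chamber. Run cell-free medium and mammalian cells with the same stocks. If neither cell type responds, replace the stocks and check delivery. If your cells reach a lower plateau that FCCP cannot raise, subtract it using that dose and time.

If only the mammalian cells respond, take the consumption rates around the compound addition and calculate (after − before) / before. The starting rate must be well above cell-free drift. Compare this with separate vehicle runs, leaving absolute mitochondrial respiration unreported. Then stain with the membrane potential dye TMRE at the same compound concentration, and call it an uncoupler if consumption rises while fluorescence falls.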